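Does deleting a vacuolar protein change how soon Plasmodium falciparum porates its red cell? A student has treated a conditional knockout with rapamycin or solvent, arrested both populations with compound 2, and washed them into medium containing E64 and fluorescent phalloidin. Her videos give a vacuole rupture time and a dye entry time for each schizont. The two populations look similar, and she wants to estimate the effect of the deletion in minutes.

Begin with what produces each recorded time. Let C and K be the mean natural times from washout to poration in control and knockout cells. E64 blocks host rupture, but it also delays the preceding steps. Calling those delays d(C) and d(K), the videos give

observed difference = (K − C) + [d(K) − d(C)].

The control delay can be about as large as C itself, so times roughly double, and they also scatter more widely. The bracket disappears only if both populations are delayed equally. If the protein acts through a target of E64, the bracket may instead cancel much of K − C. Similar videos therefore cannot establish similar natural timing, and dividing by two cannot separate the terms. The solution is to make both delays zero by leaving E64 out.

1. Arrest both populations in 1 µM compound 2 for an identical 4–6 hours.
2. Wash into 37°C medium with phalloidin and no E64, and call this time zero.
3. Film from a fixed time within about 4.5 minutes. Run a pilot to about 30 minutes, and choose later windows from it.
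4. Identify vacuole rupture in differential interference contrast by an abrupt fall in contrast and sharper, moving merozoites. Use rapid frames for dye entry, which precedes host rupture by only seconds. Where it is missed, use host rupture as an upper bound.
5. Record cells already burst as rupturing at or before the first frame, and report the fraction that never bursts.
6. Estimate the knockout-minus-control difference in each independent experiment, using medians if early cells have only bounds. Verify unusual morphology in schizonts never given a PKG inhibitor.
7. Use a separate E64 arm to ask whether the phenotype requires cysteine protease activity.

Experience varies between laboratories, and evidence for masking is limited. To check it, subtract the difference without E64 from the difference with it, using the same endpoint. Across experiments, this estimates the bracket.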